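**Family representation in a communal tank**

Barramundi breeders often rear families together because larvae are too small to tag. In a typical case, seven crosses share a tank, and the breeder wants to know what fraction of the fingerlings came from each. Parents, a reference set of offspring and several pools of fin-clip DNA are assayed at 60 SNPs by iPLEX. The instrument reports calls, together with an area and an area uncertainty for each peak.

A quick estimate from raw areas can credit families with offspring they never left, because absent alleles often register small peaks. Subtract each peak's uncertainty from its area first, giving x for A and y for B. Omit totals below about 3, zero remaining negatives, and compute atan2(y, x)/(π/2). This can tighten homozygotes considerably while scarcely shifting heterozygotes, although evidence is limited and both versions should be plotted. Then interpolate pools between the AA, AB and BB means, taken as 0, 0.5 and 1, clamping outside. Correcting heterozygote imbalance alone leaves displaced homozygotes wrong.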